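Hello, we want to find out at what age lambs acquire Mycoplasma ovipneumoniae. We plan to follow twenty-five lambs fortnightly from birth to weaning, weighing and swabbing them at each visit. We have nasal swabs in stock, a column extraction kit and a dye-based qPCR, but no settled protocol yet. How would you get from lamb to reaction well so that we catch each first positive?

You are looking for the earliest, possibly faintest, signal in a messy biological material. Faint signals are the first to disappear when substances purified along with the target obstruct its detection. Cat faeces are a good example: inhibitors pass through automated DNA extraction, delay PCR and conceal gut parasites.

A nasal swab brings its own mixture of mucus, cells and dirt. If that holds back your reaction, infection will seem to begin later than it does, or never.

With sheep nasal swabs, inhibition can survive the column and be severe enough that diluting 1:10 yields several times more positives. Dilution can still leave most carriers unrecognised, so order swabs that reach the nasopharynx, where you get more target, less background DNA and less inhibition. Ask your vet about a size suitable for newborns.

Run every extract neat and at 1:10, taking a correct melt peak in either as positive. I can't promise the same gain in very young lambs, so count the dilution-only and neat-only positives in your early batches, and let that comparison decide your working dilution.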